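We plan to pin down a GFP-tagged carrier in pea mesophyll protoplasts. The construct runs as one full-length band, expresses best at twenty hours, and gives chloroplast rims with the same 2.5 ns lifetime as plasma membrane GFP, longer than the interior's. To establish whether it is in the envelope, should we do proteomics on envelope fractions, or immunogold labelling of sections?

Cleaved GFP in the surrounding cytosol is the usual worry, but your single full-length band argues against it.

A green rim also raises the question of whether the specimen is generating the signal. In mouse brain imaging, a brightening unrelated to calcium, possibly from changes in light-absorbing blood, can pass for neural activity. In leaf cells, chloroplast autofluorescence can pass for envelope GFP, despite chlorophyll's red peak. That mistake requires the emitter to be unidentified, though, and your rim's lifetime matches GFP and differs from the chloroplast background. You have the evidence needed to move on.

Choose immunogold. Envelope fractions can carry plasma and vacuolar membranes, so finding your carrier there would be weak support. Label sections with anti-GFP and score particles over the envelope, adjacent membranes and cytosol. Enrichment over the envelope would justify the assignment.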